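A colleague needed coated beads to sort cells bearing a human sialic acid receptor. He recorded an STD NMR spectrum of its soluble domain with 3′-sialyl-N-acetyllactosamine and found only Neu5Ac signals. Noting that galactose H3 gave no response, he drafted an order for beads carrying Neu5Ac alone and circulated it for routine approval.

**Review:** Hold the order until the single sugar has been tested. Galactose can provide a substantial share of the interface through O4 and C6, where nearby protons are hard to resolve, while H3 at the linkage receives no detectable saturation. Removing it could leave beads that capture poorly.

Repeat the measurement on the parent, its 6′ isomer and 2-O-methyl-α-Neu5Ac, matching conditions at 2 mM. Binding across the set supports the simpler coating. Binding confined to the parent argues for retaining the galactose and α2,3 linkage, subject to an affinity check.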